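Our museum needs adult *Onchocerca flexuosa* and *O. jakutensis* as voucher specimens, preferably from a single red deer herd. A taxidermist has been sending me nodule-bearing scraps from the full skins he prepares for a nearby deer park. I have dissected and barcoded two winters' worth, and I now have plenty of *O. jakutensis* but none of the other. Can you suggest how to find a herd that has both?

Your scraps come from whatever leaves the deer with its skin, which favours *O. jakutensis*. Nodules of *O. flexuosa* generally stay on the meat, in the fascia covering the back muscles, so this park may well have both. Before looking elsewhere, attend its next cull. Examine each freshly skinned, untrimmed carcass between shoulder blades and sacrum and along the thighs, as well as its skin. Bottle nodules separately by animal and surface, and verify the vouchers by morphology and barcode. Your collection so far cannot show that *O. flexuosa* is scarce there.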